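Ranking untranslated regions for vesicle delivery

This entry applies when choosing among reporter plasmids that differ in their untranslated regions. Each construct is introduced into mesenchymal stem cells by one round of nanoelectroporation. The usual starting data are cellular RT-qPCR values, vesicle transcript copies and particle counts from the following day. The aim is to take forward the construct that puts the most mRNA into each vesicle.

1. Before ranking, repeat with medium collected and replaced every 4 hours from 0 to 32 hours. Vesicle mRNA can peak near 8 hours and fade despite sustained expression, so next-day samples may compare only the tails.
2. Measure DNase-treated transcript copies (M) and particles (N) per interval, because release can peak after loading.
3. Pool from time zero until ΣM levels off, since later particles dilute the cargo. Try 0–16 hours, but verify this thinly supported window for each construct.
4. Rank by ΣM/ΣN over a shared window covering every construct's peak, so none is missed.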